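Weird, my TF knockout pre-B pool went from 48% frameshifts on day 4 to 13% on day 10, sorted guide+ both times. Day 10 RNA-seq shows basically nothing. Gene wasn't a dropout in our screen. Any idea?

My best bet is that the knockout cells are being outcompeted, so by day 10 you sequenced mostly wild-type and in-frame cells. At 13% frameshifted alleles, few cells would be complete nulls, so even a large day 4 response could have been diluted away. Sorting guide+ doesn't protect against this, and the screen could have missed it through weak guides, different conditions or a baseline collected after the loss. In pre-B cells, losing a TF can also cause differentiation and arrest, or shift cells out of your gate.

Check the allele spectra you already have. If in-frame indels held up or rose while frameshifts fell, that points to selection against loss of the protein. If all indels fell together, consider cutting toxicity or overgrowth by guide+ cells with silenced Cas9, although in-frame edits in an essential domain can drop out too. An intergenic cutting control tests toxicity, and reselecting for Cas9 helps with silencing. If these numbers came from noisy Sanger traces, confirm them by amplicon sequencing.

Next time, use two or three independent guides and collect RNA around days 3 to 5, as soon as a western shows the protein is down. A signature can fade by about day 7, but this doesn't hold for every factor or line, so check yours with a later harvest too, or by sequencing any saved day 4 RNA. Take at least three replicates, more if editing stays partial, with time-matched intergenic controls, and genotype the same sorted samples. Aim for 70% frameshifts or better, since 48% could mean only about a quarter of cells have both alleles disrupted.

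Alongside, mix guide+ and untransduced cells and follow their ratio every two or three days for two weeks, adding viability and cell cycle stains around day 6. Depletion with several guides but not the control would make a real fitness effect likely, and rescue with a guide-resistant cDNA would settle it. Look at the individual screen guides too, as a gene score can hide one or two that dropped.

If the cells disappear too quickly to catch, try day 2, or use inducible Cas9 or a degron. Until you've tested an early harvest, don't read the flat RNA-seq as evidence that the TF does nothing.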